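An effect can vanish when its baseline is set by something that is itself active. The compound PIR3.5 is intended as a harmless counterpart of a kinase inhibitor. In certain leukaemia lines it is the more lethal of the two, for reasons unknown, so counting its toxicity as background would erase the inhibitor's effect.

Likewise, mice lacking a light-sensitive protein should be indifferent to optogenetic illumination. Yet light during a maze's delay and test can remove their preference for a new arm, perhaps by distracting them. No further impairment can then be seen. These cases share a faulty comparison, though not a mechanism.

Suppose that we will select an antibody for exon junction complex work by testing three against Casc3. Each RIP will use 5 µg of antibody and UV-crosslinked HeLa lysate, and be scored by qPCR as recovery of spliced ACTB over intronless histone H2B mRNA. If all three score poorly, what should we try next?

The score again relies on an unverified zero. H2B stands where the control compound and illuminated mice stood. If it carries Casc3, a better antibody recovers more of both RNAs, and may be rejected despite working well.

Casc3 and eIF4A3 crosslink above control to intronless RNAs as a class, although some such transcripts look negative in other laboratories. Before buying more antibodies, repeat with input samples and 5 µg of matched IgG. Score each amplicon as specific over IgG percent input, and check that recovery falls after Casc3 depletion. Keep H2B as a weakly bound comparison unless it proves both IgG-like and insensitive to depletion.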